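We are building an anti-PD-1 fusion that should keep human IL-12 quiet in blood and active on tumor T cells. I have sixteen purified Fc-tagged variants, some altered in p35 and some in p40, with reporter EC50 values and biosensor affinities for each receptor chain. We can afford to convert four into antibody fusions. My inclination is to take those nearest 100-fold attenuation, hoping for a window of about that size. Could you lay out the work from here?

A cytokine can have low potency and poor affinity for one receptor chain while still binding well to cells with the complete receptor. IL-12 probably docks through p40 and IL-12Rβ1, then recruits IL-12Rβ2 through p35. An antibody can substitute for failed docking, but it offers little to a variant that already docks. Your 100-fold attenuation could therefore yield no window at all, so let cell binding decide.

1. Titrate the Fc-tagged variants and wild type on cells expressing both chains, starting with 10 pM to 1 µM and adjusting until wild type saturates. Read anti-Fc staining by flow, subtract the signal on receptor-negative cells, and confirm on activated T cells. Leave anti-PD-1 out, because it would dominate binding.
2. Choose up to four with greatly diminished cell binding that still signal at high concentrations. Examine the p40 variants first. Set aside weak agonists that stain normally, and use the biosensor data only to locate each defect.
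3. Make matched anti-PD-1 and irrelevant-antibody fusions. Test them on PD-1-positive and PD-1-negative reporters, spanning wild-type through untargeted variant potency. Rescue equals EC50(control fusion) / EC50(targeted fusion).
4. Verify that rescue is absent without PD-1 and falls with increasing free blocking antibody.
5. Combine dye-labeled PD-1-positive and unlabeled PD-1-knockout activated T cells one to one, and treat for 30 minutes. A fusion acting on the cell it binds will lift phospho-STAT4 above the control fusion only in the labeled population.
6. Count PD-1 and IL-12 receptors with calibration beads and saturating antibodies. Reporters can overexpress both, so compare their ratio with that on tumor-infiltrating T cells.

The support for this approach comes from very few designs, the failure of rescue is known from reporters, and the docking mechanism is inferred. Milder p35 changes might behave differently, so treat step 3 as the real test of each choice.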